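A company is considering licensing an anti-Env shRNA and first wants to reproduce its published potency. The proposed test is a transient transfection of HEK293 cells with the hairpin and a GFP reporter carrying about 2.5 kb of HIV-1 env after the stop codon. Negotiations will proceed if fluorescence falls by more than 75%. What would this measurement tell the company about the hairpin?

Measured knockdown belongs to a hairpin and its reporter together. Here, most anti-Env hairpins score lower on kilobase inserts than on short fragments, so on average:

Long-insert knockdown ≈ short-fragment knockdown − 15 percentage points.

A hairpin capable of the mid-eighties could therefore miss 75%. Because the gap varies between hairpins, adding 15 back cannot settle this case. It follows that you must measure directly, placing 425–650 bp of env containing the site after the GFP stop codon. Judge the claim on that reporter, and license only after confirmation against the native transcript.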